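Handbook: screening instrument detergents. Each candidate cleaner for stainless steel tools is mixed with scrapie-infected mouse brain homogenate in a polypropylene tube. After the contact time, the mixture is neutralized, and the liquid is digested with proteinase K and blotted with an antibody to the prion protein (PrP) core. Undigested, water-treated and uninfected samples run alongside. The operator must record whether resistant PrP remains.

1. Require the usual 6–8 kDa downshift, to roughly 19–30 kDa, because the enzyme trims resistant PrP in suspension. Resistant bands can stay unshifted when PrP is dried onto steel and digested there, but these samples remained liquid in plastic.
2. Confirm that uninfected homogenate clears and water-treated infected homogenate shifts, which shows that digestion worked.
3. Repeat any digest that retains full-length bands, since leftover cleaner may have inhibited the enzyme.
4. Record blank lanes as having no detectable resistant PrP, because only a bioassay establishes loss of infectivity.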